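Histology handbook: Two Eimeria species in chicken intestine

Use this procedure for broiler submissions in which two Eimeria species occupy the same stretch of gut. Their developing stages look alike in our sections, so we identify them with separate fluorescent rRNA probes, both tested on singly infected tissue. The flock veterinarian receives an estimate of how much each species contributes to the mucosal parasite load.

1. Apply an Eimeria-wide probe between the two species sections from each submission. Specific probes may overlook parasites despite passing controls, and percentages of their sum would conceal this.
2. Count identical stages over matched areas, so that species densities A and B are comparable with genus density G. Duplicate genus sections reveal counting noise.
3. Use A/(A + B) only when the sum agrees with G.
4. If parasites are missing, list 1 − (A + B)/G as unassigned and quote A/G to 1 − B/G for the first species, because their identity is unknown. This assumes even genus detection and no third species.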